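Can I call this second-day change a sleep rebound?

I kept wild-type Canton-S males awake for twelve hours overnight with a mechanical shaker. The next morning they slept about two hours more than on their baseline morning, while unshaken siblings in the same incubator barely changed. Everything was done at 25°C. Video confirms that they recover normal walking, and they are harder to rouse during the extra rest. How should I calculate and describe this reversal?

A hasty answer would wrongly dismiss your reversal as a nerve cord artefact and send you off to make crosses. That concern arises when sleep is changed by activating a Gal4 driver expressed in both brain and ventral nerve cord. The change during activation and the opposite change afterwards can then depend on different cells, so you repeat with tsh-Gal80 and check whether each survives.

Your flies are wild type and were kept awake by shaking. They have no driver and no effector, so Gal80 would have nothing to repress. The ordinary analysis applies.

For each fly, subtract baseline morning sleep from recovery morning sleep, using the same clock hours. Then subtract the mean change in the unshaken siblings. Compare the changes between groups, and report the difference with a confidence interval. Do the same for the shaken night to show how much sleep was actually lost.

If the morning increase holds up, call it rebound sleep after mechanical deprivation. Your video and arousal results support reading the extra rest as sleep.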